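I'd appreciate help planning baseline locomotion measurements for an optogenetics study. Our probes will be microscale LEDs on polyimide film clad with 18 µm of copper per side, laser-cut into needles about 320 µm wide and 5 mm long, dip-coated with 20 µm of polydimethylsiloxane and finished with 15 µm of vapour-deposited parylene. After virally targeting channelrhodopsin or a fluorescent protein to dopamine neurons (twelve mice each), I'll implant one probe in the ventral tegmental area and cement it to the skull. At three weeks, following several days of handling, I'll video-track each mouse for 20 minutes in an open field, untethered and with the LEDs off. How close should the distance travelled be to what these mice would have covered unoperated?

With the LEDs off, there is no heating or stimulation, and too little room light reaches the ventral tegmental area to drive channelrhodopsin. Any difference would have to come mainly from the surgery or the implant. Your coated needle will be roughly 0.4 mm wide and 0.15 mm thick, depending on the film, so it displaces about as much tissue as an ordinary optical fibre. One such track leaves most of the dopamine system intact. Postoperative sluggishness usually passes within a week, and three weeks is ample for adapting to a light headcap.

Copper gives me brief pause, since the dissolved metal is toxic to neurons. To affect locomotion, though, it would need sustained contact with tissue fluid and a route out for enough ions to injure a substantial share of the dopamine cells. You coat after cutting, so even the cut edges lie under both silicone and parylene. Silicone is fairly permeable to water vapour, but 15 µm of conformal parylene is a very good ion barrier over a few weeks, and an unpowered probe has no applied voltage to speed corrosion. I would not expect copper to affect this measurement.

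For the recording, keep the headcaps small and similar in weight, use consistent lighting and time of day, and interleave the groups. Healthy mice often cover very roughly 40 to 100 m in 20 minutes, depending on strain and arena, and individuals commonly differ by about 20%. That scatter should exceed any effect of the implant.

Both groups should therefore travel essentially as far as they would have unoperated, with means probably within roughly 10 to 15% of that value and no systematic difference between channelrhodopsin and fluorescent-protein mice.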